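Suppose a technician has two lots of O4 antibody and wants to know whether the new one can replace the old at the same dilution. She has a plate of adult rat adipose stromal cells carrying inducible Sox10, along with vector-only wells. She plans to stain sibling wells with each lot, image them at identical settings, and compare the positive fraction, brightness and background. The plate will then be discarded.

**1. When would O4 staining of these cells be misleading?**

It misleads when it is taken as proof of oligodendroglial conversion. Sox10 by itself makes adult rat adipose stromal cells proliferate and display O4, although they stay flat, unbranched and vacuolated. Someone judging conversion should instead wait at least three to four weeks and count small, branched cells positive for myelin-associated glycoprotein (MAG), against vector-only and Sox10-only wells.

**2. Does that difficulty affect her comparison?**

It does not. She is asking whether two reagents detect the same antigen equally well, and the answer does not depend on what the cells have become. The Sox10 wells supply the antigen, and the vector-only wells show background. Staining for MAG or scoring branches would tell her nothing about either lot.

**3. How should she proceed?**

She should stain replicate wells side by side, using the same secondary antibody, exposure and threshold. If the positive fraction, brightness and background agree within the laboratory's usual tolerance, she should accept the new lot on O4 staining alone.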